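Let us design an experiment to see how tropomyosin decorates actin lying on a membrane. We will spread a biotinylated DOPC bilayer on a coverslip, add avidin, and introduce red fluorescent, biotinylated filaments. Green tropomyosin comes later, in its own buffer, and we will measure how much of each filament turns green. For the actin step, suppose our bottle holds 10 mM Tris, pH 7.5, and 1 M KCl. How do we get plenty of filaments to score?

Load in 50 mM KCl instead. At this pH, an avidin-coated bilayer fills with biotinylated actin within minutes at 50 mM, while at 1 M it stays almost empty. Save that bottle for native streptavidin, which needs the high salt. Neutravidin accepts either.

Avidin's hold remains sensitive to salt afterwards, and I cannot promise that it survives our tropomyosin buffer. So count filaments before and after the exchange, beside a chamber blocked with free biotin after coating. If that control fills or filaments leave, try neutravidin. Otherwise, add the tropomyosin.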